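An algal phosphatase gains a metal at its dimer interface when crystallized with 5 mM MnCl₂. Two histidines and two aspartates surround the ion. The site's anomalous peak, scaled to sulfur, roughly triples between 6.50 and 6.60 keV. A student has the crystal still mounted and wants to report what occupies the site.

**Why is the usual step of assigning manganese from this jump unsafe?**
It establishes only that some manganese is present. A site half filled by stray zinc also gives a roughly threefold jump.

**What should the student measure next?**
The student should record fluorescence with 12 keV excitation, collect at 9.60 and 9.70 keV for zinc, and bracket the edge of any other metal detected.

**How should the results be read?**
A second jump in the sulfur-scaled peak means a mixture, possibly mostly zinc. Assigning manganese alone requires adequate data showing no other jump.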